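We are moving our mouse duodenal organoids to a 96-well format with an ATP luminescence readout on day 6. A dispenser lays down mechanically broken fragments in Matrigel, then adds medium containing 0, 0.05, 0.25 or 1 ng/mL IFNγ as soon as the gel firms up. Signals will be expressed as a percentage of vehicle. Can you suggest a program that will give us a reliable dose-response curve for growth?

Split the program into a seeding run and a dosing run. Fragments that have just been broken can fail to establish in as little as 0.25 ng/mL IFNγ, a dose they tolerate 90 minutes later. Fewer organoids give less ATP, so your curve would exaggerate inhibition. Percent-of-vehicle values keep that error, because vehicle wells escape the extra loss.

In the first run, dispense only cytokine-free growth medium. After 24 hours, timed equally for every plate, count the organoids and dispense the dilution series. Renew it on day 3 and replace it with plain medium on day 5. This four-day window is a working compromise, since five days can cost you stem cells. Photograph the wells before lysis on day 6, as luminescence cannot distinguish fewer organoids from smaller ones.

Evidence for the timing is limited, and recovery may not protect against 1 ng/mL. On your first plate, run every dose and vehicle on both schedules, and divide viable organoids by fragments dispensed. Loss seen only with dosing at seeding is the injury-dependent part.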